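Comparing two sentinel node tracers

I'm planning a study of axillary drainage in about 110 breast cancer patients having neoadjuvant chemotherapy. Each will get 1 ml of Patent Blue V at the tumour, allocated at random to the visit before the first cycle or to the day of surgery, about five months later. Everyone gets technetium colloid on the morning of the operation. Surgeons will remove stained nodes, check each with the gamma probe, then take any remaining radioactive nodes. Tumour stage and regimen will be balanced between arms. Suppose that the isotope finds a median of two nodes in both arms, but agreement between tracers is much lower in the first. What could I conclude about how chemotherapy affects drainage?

The comparison assumes that blue nodes found at surgery record where the tumour drained when the dye was injected. In the early arm, that requires the dye to remain visible in those nodes for five months.

Patent Blue V is a small, water-soluble dye that binds only weakly to albumin. It reaches the sentinel nodes within minutes, passes through them into the blood, and is largely excreted over a day or two. Useful nodal staining lasts on the order of hours, whereas the proposed interval is roughly 3,600 hours. A blue mark can linger at the injection site for months, but that residue cannot be expected to keep nodes visibly stained. Even if it did, it would be feeding them through the lymphatics as they are after treatment.

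Movement of label to downstream nodes could also lower agreement without any change in drainage. That would matter for a retained tracer, but here it is overtaken by outright clearance. Surgeons will probably find no blue nodes in nearly all early-arm patients, while the fresh isotope still finds its usual two. Randomisation cannot help, because the interval that removes the dye is the very thing being allocated.

Nothing about the effect of chemotherapy on drainage could therefore be concluded, since much lower agreement is expected even if every lymphatic pathway is unchanged. The equal isotope counts add little, as both arms are mapped after chemotherapy. The design should be changed before recruitment, so that the original sentinel node carries a durable mark. One option is to identify it before treatment, using SPECT/CT or contrast ultrasound, and clip it. Another is superparamagnetic iron oxide, which nodal macrophages retain for months, although it interferes with breast MRI and needs checking for onward migration. Agreement between that mark and technetium at surgery could then test whether drainage has changed.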